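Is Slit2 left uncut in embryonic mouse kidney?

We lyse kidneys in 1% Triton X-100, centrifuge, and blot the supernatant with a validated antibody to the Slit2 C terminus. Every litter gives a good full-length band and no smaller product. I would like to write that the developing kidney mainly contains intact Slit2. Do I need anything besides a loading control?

You need evidence that you would have recovered the fragment, which may extract differently from intact Slit2.

Even in fly embryos, labs disagree for reasons still unknown. Slit's C-terminal fragment may show readily at about 80 kDa, or hardly at all until collagenase exposes it at about 40 kDa. Matrix binding is a tentative explanation, and neither it nor those sizes need apply to mice, so test your tissue.

First inspect both regions and your predicted fragment size. Most importantly, probe with an N-terminal antibody, because that fragment indicates cleavage even without its partner.

Next, extract the Triton pellet in hot SDS and blot it. Gently dissociate fresh kidneys and blot the medium too. Split the washed cells, and incubate them with or without type VII collagenase, starting near 1 mg/mL for 20 minutes at room temperature. Blot both supernatants and lysed pellets. A digestion-dependent band is consistent with matrix retention, provided the enzyme does not create it from soluble full-length Slit2.

Meanwhile, write: "No C-terminal fragment was detected under our extraction conditions. Recovery was untested, so the extent of cleavage is unknown."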